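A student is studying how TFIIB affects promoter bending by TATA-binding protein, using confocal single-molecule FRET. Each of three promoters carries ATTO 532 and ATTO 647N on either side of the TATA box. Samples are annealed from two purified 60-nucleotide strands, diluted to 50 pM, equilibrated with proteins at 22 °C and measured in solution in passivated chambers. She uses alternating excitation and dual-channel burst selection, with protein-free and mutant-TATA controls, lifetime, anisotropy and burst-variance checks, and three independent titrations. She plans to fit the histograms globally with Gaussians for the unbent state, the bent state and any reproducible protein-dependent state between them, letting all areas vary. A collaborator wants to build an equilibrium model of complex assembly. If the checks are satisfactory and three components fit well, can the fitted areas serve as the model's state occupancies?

A Gaussian area measures a share of accepted bursts, which equals a share of molecules only if each state is equally likely to be counted. Several other threats to that reading are already covered. Alternating excitation and dual-channel selection remove unpaired strands and most bleached molecules. The dyes, particularly hydrophobic ATTO 647N, can stick to DNA or protein and create a false state, but satisfactory lifetimes and anisotropies argue against this. Burst variance addresses a middle peak produced by millisecond exchange, and chance coincidences should be rare at 50 pM.

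The proteins, however, add drag as well as bending the DNA. TBP and TFIIB together can more than double the mass of a roughly 40 kDa duplex. A slower complex enters the focus less often but stays longer, so it more readily clears the photon threshold. Bending also redistributes photons between channels with different detection efficiencies. The net bias may be modest, since the duplex is already a long rod and bending compacts it, and even its direction is uncertain. It would nevertheless recur in all three titrations without spoiling the fit.

The dye pair also reports only distance. TBP-bound DNA may have the same FRET with or without TFIIB, while the unbent peak may contain both free DNA and bound but unbent complexes. A reproducible middle peak therefore need not represent a distinct assembly step.

The areas should be handed over as apparent conformational fractions, with the model allowing each to be a sum of biochemical species. Before they are treated as occupancies, the student should reanalyse the existing photon records across a range of burst thresholds, comparing burst counts with duration-weighted fractions. Agreement within the scatter between titrations would support using them, whereas systematic drift should be carried into the equilibrium constants as uncertainty.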